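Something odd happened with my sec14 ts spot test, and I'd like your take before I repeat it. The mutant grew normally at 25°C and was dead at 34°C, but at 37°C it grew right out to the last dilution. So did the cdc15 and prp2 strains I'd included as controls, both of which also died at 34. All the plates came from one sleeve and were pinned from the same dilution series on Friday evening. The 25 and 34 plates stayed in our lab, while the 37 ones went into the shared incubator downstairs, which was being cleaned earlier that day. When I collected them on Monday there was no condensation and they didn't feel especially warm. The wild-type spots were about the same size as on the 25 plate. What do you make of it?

The downstairs incubator was almost certainly switched off for cleaning and never turned back on, or was left at a low setting. Three unrelated ts mutants all growing means those plates never stayed at a restrictive temperature. The plates not feeling warm and the wild type matching the 25°C spots both suggest a weekend near room temperature.

Your strains look fine. All three grew at 25°C and died at 34°C, using the same plates and dilutions, so that part of the experiment stands. Just discard the 37°C result.

For the repeat, I'd do the following:

- Check the power and set point, and ask whoever cleaned it or look at the log, if there is one. It may have been switched back on since, so a correct reading today doesn't clear it for the weekend.
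- Leave a thermometer in a flask of water on the shelf you'll use for a few hours, and confirm 37°C before the plates go in. A min/max thermometer will also catch any overnight drop.
- Pin fresh dilutions onto plates for 25, 34 and 37°C, keeping the same controls. Don't simply return the old plates to the heat, because spots that have already grown won't tell you much.
- Keep the stacks low so they warm quickly, check the incubator the next morning, and photograph at two and three days.

You should see all three mutants dead at 37°C, with the wild type growing well. If the shared incubator won't hold its temperature, borrow another or turn up your own once the 34°C plates are finished. And if all you need is to confirm that sec14 is temperature sensitive, you already have that answer.

It's worth telling the other users today, as anything they incubated there over the weekend will have been affected too.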